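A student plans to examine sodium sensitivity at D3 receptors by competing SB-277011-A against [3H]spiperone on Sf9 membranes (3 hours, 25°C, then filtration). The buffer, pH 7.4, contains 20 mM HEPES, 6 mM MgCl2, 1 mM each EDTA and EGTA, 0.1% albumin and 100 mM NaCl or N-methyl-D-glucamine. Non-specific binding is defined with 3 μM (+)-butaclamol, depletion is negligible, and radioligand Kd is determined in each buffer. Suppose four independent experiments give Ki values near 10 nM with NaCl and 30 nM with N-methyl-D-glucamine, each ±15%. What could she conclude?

The sodium-free condition contains N-methyl-D-glucamine (NMDG), so the comparison depends on that substitute being reasonably inert. To create the shift, it would have to weaken antagonist binding threefold, either through ionic strength or by acting on the receptor. At pH 7.4, however, NMDG is almost fully protonated, so with its counterion it matches the ionic strength of NaCl. It is also too bulky for the conserved sodium pocket, and so hydrophilic that it is a poor candidate for the antagonist site. Even weak competition there would raise spiperone's apparent Kd by the same factor, which her measurements in each buffer would reveal. NMDG is therefore a sound baseline.

She can conclude that SB-277011-A binding to D3 receptors is sodium sensitive, with about threefold higher affinity in 100 mM sodium under these conditions. The difference between 10 and 30 nM lies well outside the 15% scatter, and calculating each Ki with its own buffer's Kd accounts for any change in radioligand affinity.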